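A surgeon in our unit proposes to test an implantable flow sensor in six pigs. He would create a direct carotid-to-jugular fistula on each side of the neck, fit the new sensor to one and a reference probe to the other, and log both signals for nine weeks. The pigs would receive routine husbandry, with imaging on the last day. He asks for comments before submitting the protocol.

In goats, carotid-to-jugular grafts on both sides leave some animals with two narrowed jugulars and brain swelling, forcing euthanasia within around four weeks. Results are inconsistent between laboratories, and extending them to pig fistulas is an extrapolation. If they do apply, good sensor readings could accompany an endangered pig.

He should check his first pigs, scanning both jugulars at baseline and weekly and observing neurological behavior daily. Bilateral narrowing or any sign should trigger urgent veterinary review, with one fistula per pig tried next under continued monitoring. I recommend approval with those additions.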